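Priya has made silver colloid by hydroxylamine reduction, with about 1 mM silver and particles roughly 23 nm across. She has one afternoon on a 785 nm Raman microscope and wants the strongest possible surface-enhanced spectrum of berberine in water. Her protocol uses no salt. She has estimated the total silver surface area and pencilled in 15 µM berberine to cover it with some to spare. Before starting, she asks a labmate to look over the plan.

In a salt-free mixture, the berberine dose determines which silver aggregates form, and those aggregates govern intensity more than the amount of analyte does.

**1. What concentration should Priya use?**

She should use 1 µM, made from 25 µL of 20 µM stock and 475 µL of colloid, and record at once. Her 15 µM lies on a plateau, running from 10 to 100 µM, that is several times below the maximum. Going down to 0.1 µM loses the signal entirely.

**2. Could a better surface calculation find the optimum?**

It could not do so reliably. The monolayer concentration is c = Nπd²/a, with molar particle concentration N, diameter d and molecular footprint a. Reasonable values of N yield about 0.2-5 µM, which covers the entire peak.

**3. How can she verify her choice?**

The peak's position is known only roughly, so she should compare equally aged mixtures at 0.5, 1, 2 and 5 µM by their 1242-1308 cm⁻¹ area. Extinction near 700 nm should be strongest around the best dose. Its presence alone proves little, as it also appears at 10 µM.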